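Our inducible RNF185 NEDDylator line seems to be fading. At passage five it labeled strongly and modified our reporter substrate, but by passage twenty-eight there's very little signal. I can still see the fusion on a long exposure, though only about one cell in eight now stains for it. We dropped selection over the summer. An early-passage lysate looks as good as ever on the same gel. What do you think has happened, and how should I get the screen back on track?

Most likely, cells that silenced or lost the construct took over once selection stopped. Having only one positive cell in eight explains the weak labeling, and the good early lysate clears your detection reagents. Leaky expression may have sped things up by putting expressing cells at a disadvantage.

I'd thaw the earliest vial and restore selection at the original dose after a day or two of recovery, using both antibiotics if the regulator is on a separate vector. Assuming it's a Tet system, grow the cells in tetracycline-free serum. Freeze ten or more vials straight away, and run every screen replicate within about ten passages of that bank.

Before scaling up, induce early and late cells side by side for 24 hours with fresh doxycycline, then check staining and reporter modification. If only the early cells respond well, the line has drifted. If both do, your old inducer had gone off. I'd want at least 80% positive cells, and I'd stain a spare coverslip from each harvest before paying for mass spectrometry.

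If you have no early vials, reselect and single-cell clone the current culture, screening by staining because resistant cells can still have a silent inducible promoter. Should those fade too, rebuild at a defined site such as AAVS1 or Flp-In. Repeat any screen samples collected during the decline, since they will have missed substrates.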